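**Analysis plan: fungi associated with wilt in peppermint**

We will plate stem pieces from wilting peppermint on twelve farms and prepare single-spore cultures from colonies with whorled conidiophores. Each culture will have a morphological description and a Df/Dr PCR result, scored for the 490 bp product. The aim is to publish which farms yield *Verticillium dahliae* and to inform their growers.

**Interpretation.** Agreement between morphology and PCR will count as provisional, because *Gibellulopsis nigrescens* can look plausible and give the same band. The problem is known from one laboratory using the published cycling protocol, and its cause is unknown.

**Screen.** We will test fresh DNA from three authenticated *G. nigrescens* isolates at our highest routine template amount and tenfold diluted, alongside *V. dahliae*, extraction blanks and no-template controls. Unexpected bands will be sequenced. Every later run will include *G. nigrescens* DNA.

**Identification.** We will amplify ITS with ITS1/ITS4 in 20 µL containing 0.5 µM of each primer, 2 mM MgCl₂ and 5 µL of template diluted 1:49. Sanger reads will be aligned with trusted references, trimmed to equal length and placed in a tree rooted on *G. nigrescens* NR_149327. Top BLAST hits will not determine names, since they can label *V. dahliae* as *V. longisporum*.

**Decision rule.** While any *G. nigrescens* control amplifies, we will sequence every positive. Otherwise, we will sequence atypical isolates and all those underlying a report. A farm will be listed only when the tree confirms one of its isolates.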